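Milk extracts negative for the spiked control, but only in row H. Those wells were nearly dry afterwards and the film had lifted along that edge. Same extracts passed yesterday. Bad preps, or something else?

This is almost certainly evaporation, and your preps are probably fine. The same extracts passed yesterday, and the failures follow the lifted film. As a well dries, salts and other components concentrate until the reaction stops working. Treat row H as invalid, including any negative results for your target.

Rerun those extracts with fresh mix in interior wells, alongside one extract that passed today and your usual controls. If the spike returns at its normal Cq, you are done. If it still fails, test neat and at 1:10. Recovery on dilution means inhibition, while failure at both calls for a fresh extraction.

The likeliest reason for the lift is too little pressure along that edge. Keep the rim dry, centre the film, and run an applicator firmly over the plate and around all four sides, then spin it down. If it happens again, try a new pack of film and check that the plate suits the block, sits flat and is evenly clamped by the heated lid. A dummy run with water will show whether that edge still loses volume, and optical caps are a good fallback.

You can keep the other rows if their volumes and controls look normal, but inspect row G closely. Since amplicon could have escaped, bag the plate and wipe down the cycler away from your setup area.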